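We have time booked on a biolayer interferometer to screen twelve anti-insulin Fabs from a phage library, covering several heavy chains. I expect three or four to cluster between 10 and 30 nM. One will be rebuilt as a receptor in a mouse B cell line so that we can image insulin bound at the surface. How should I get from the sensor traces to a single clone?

Most people would sort by KD and rebuild the top Fab. Use that sort only to keep everything within severalfold of the leader. With surface plasmon resonance, an anti-insulin IgG that looks twofold worse can hold antigen some ten times longer as a receptor. That is known for one pair sharing the VH125 heavy chain on immature B cells. Your instrument and heavy chains differ, but you are also moving from purified protein to a membrane, which is reason to check.

Express the finalists as membrane immunoglobulin in your imaging line, alongside a nonbinder. Above all, compare cells carrying equal amounts of receptor, identified with a fluorescent anti-immunoglobulin Fab that will not crosslink them.

On ice, titrate insulin bearing one biotin, subtract background and express each reading as a fraction of saturation. Confirm with unmodified insulin and a noncompeting antibody, keeping washes brief and uniform. Then follow the loss of labeled insulin in excess unlabeled insulin, fitting an exponential plus baseline to obtain koff.

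Take the clone that combines high low-nanomolar occupancy with slow release to the microscope.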